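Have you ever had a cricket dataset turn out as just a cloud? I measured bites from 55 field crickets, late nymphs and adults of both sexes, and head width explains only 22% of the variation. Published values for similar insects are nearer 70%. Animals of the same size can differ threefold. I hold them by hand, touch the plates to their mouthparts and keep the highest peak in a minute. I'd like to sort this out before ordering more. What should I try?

My best bet is uneven motivation, since many hand-held crickets never bite their hardest. Retest ten on separate days. If their rankings shuffle, work on technique:

- Provoke defensive bites by stroking the antennae or abdomen. Take the best of five trials, a minute apart, at one temperature.
- Mount both cricket and sensor, and film from close up. Reject peaks caused by pushing or twisting.
- Standardise bite position and scale the plate gap to head size, because leverage and gape both affect force.

If the same individuals are consistently weak, suspect recent moulting or worn mandibles, and test adults at least a week after their final moult. Also refit your existing data with sex and stage included, on log axes. A narrow size range alone can lower R², so compare yours with the published ranges before ordering.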